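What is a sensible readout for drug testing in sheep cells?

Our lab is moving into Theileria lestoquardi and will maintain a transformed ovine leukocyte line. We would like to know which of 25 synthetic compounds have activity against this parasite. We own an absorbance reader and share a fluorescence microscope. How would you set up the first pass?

Most people would start with an MTT plate and follow up the wells that lose color. That finds compounds that hold back the leukocytes and misses any that reduce only the parasite. In T. annulata-infected macrophages and B cells, MC2646 rivals buparvaquone in lowering parasite load while host growth carries on normally for days. The same has not been established for T. lestoquardi, but you shouldn't stake your rejections on sheep cells being different.

Use the microscope for all 25. Borrow the T. annulata conditions of 10 µM for 48 hours, with vehicle and 50 ng/mL buparvaquone alongside. Stain with DAPI and anti-H3K18me1, first confirming on untreated cells that the antibody marks parasite nuclei in your species. Take 30 fields per condition, count leukocytes and parasite nuclei, and work out nuclei per leukocyte.

Accept a negative only for that dose and time, and only if buparvaquone lowered the count. When leukocytes decline along with parasites, check toxicity in uninfected sheep cells. When both stains show fewer parasites and the leukocytes are thriving, keep the compound.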